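Additive screens are meant to find what keeps a protein soluble through freezing. A little soap-like additive can stop light scattering from rising after thawing, although nearly all the protein has already clumped. Only measuring what stays dissolved after centrifugation reveals the loss.

Plant geneticists ask whether a second mutation restores DNA repair. Chromosomes may look whole in the first meiotic division, probably because broken pieces are held against their sisters, and then fall apart in the second.

Both readouts can stay reassuring after the thing that matters has failed.

**Exercise**

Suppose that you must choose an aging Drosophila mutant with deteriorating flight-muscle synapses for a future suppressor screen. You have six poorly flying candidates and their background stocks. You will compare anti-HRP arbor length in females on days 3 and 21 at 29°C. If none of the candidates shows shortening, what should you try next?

**Solution**

Length records that membrane is present, which can remain true after synapses decay. It corresponds to the flat scattering trace and the apparently whole chromosome, and trusting it could make you discard six useful lines. Unlike the chromosomes, however, these arbors need not reveal their damage if you wait. As with the protein, change the measurement.

In poorly flying mutants, aging arbors commonly lengthen or stay level, and the direction depends on background and perturbation. The share of boutons keeping Synapsin and dPak falls much more dependably.

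Stain for both proteins with HRP at both ages. Mark boutons using HRP alone, since searching by Synapsin hides those that have lost it. Calculate each positive fraction, test the genotype-by-age interaction against each background, and choose a line with clear excess marker loss accompanying its loss of flight.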